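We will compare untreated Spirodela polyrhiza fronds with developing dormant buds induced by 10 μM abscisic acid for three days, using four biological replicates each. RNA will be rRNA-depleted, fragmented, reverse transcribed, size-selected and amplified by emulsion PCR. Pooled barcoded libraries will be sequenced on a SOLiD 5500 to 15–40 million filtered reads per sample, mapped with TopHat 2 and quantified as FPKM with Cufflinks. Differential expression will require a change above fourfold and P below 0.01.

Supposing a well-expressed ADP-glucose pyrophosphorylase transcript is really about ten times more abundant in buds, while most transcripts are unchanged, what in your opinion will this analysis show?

Let's start with what FPKM divides by. Transcript length, and any sequence preferences in fragmentation, reverse transcription and emulsion PCR, should act much the same on this transcript in both tissues. They therefore largely cancel in the ratio. The library total is less certain to cancel, because fronds and buds may contain different mixtures of RNA.

In particular, rRNA depletion retains chloroplast transcripts, and those could decline as buds enter dormancy, while a few stress transcripts rise. Residual rRNA could vary too. Now we put a size on that. To pull tenfold below fourfold, the bud denominator would have to be inflated 2.5 times relative to the unchanged genes. New transcripts or extra rRNA would then make up about 60% of the counted bud reads. That is unlikely with most transcripts unchanged and rRNA masked, and losing chloroplast RNA would push our ratio upward. We can check by seeing whether the typical gene's fold change sits near one.

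Next we consider that this enzyme has several related subunit genes, and short SOLiD reads might be shared among them. Reads from an unchanged relative could dilute the induction. However, they would need to add about twice our transcript's own frond signal to bring the ratio down to four. Distinct family members usually differ enough in nucleotide sequence to prevent that, and a well-expressed transcript should supply plenty of uniquely mapping reads. At this depth we would expect roughly hundreds to thousands of reads per sample, so counting noise is small beside the effect.

We should therefore see this transcript called significantly upregulated in the buds, at roughly tenfold, or a log2 change near 3.3, clearing both the fourfold and P below 0.01 thresholds. The estimate may shift somewhat with library composition, but the analysis should give the right answer as planned.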